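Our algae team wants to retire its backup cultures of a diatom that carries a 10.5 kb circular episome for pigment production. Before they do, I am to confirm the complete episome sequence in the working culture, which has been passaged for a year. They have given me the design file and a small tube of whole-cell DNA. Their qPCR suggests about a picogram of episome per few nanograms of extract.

A complete sequence must include whatever lies beneath my primers, and an outward pair would replace that with oligo. I need each site copied a second time, inside the product.

Two inward primers spanning 130 bp of unique sequence, without overlapping, can do this. Using PrimeSTAR GXL, the short fragment does not crowd out the long one. I should also get about 10.63 kb, one lap plus the span, at little cost in yield.

I will combine 3 ng DNA, GXL buffer, 0.25 U polymerase, 200 µM dNTPs and 0.25 µM per primer in 10 µL. Cycling starts with 30 seconds at 98°C, followed by 30 rounds of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C. A faint long band calls for template titration and longer extension.

Then I will gel-purify that band, sequence, assemble, strip the terminal oligos and collapse the overlap. Reads crossing beyond each primer's 5′ end supply its site. That logic has not been tested on actual mismatches, so ambiguous bases get a separate amplicon.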